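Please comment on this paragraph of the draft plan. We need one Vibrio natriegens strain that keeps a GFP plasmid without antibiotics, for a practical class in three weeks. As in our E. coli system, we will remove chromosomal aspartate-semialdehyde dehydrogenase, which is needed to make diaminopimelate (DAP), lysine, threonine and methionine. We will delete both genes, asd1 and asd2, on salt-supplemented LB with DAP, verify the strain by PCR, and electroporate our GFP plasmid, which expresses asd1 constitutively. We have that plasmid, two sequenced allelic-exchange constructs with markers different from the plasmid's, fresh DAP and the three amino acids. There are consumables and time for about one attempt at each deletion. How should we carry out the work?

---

Let's follow what the cells have to survive in the order you've written. After the second deletion, and until the plasmid arrives, they have no Asd and depend entirely on the medium. That works in E. coli, so what might differ here?

Lysine, threonine and methionine don't worry me, because LB supplies them. I know that vibrios also use aspartate semialdehyde to make the osmoprotectant ectoine, but ordinary salt supplementation is mild for this organism and yeast extract provides alternatives, so I'd drop that too.

DAP is harder to dismiss. Yours is fresh, but it has to reach the cytoplasm quickly enough to support wall synthesis in a very fast grower. E. coli can import it, and nothing you've described shows that your V. natriegens can do so adequately on this medium. It may well manage. If it can't, the last exchange will return only wild-type revertants, and PCR will tell you so after you've spent your single attempt. Even a viable mutant might have walls too weak for electroporation.

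But you never need that plasmid-free mutant. The plasmid expresses asd1 constitutively and its marker differs from those on the deletion constructs, so it can supply the enzyme throughout. Could having it there cause trouble? The asd1 construct might recombine with it if they share substantial sequence, but deletion arms lie mostly outside the coding region, so that seems a small risk. The plasmid copy could certainly confuse a PCR within the gene, which affects your choice of primers. And if it complements poorly, your final strain would fail in either order.

So I'd rewrite the paragraph to electroporate the GFP plasmid first, then delete asd1 and asd2 while maintaining its antibiotic selection. Verify each deletion with chromosomal primers outside the homology arms. DAP can stay in the plates during construction, and the finished strain goes onto salt-supplemented LB without DAP or antibiotic for the class. I can't say the original order would fail, but I'm confident this is the better use of one attempt.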